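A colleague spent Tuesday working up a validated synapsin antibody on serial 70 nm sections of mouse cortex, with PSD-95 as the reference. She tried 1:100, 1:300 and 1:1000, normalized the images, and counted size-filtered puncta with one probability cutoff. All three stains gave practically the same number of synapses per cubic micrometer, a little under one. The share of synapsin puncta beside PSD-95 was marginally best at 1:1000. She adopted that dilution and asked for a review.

The share of puncta at synapses is a ratio, and it can hold steady while dilution removes synaptic and nonsynaptic puncta together. Choosing by that share goes wrong when the weaker stain detects fewer synapses, since it can look equally clean while missing most of them. The check is to divide detected synapses by imaged volume at each dilution.

She already has those densities, and they are the same throughout. Nothing appreciable has been lost at 1:1000, so the ratio is hiding no drop in sensitivity. A value a little under one per µm³ is also plausible for excitatory synapses in rodent neocortex.

Her choice stands. Among dilutions that find synapses equally well, it is sensible to take the one that scores best and uses the least antibody. The slight advantage in share may be noise, but the decision would be the same without it. She should proceed at 1:1000 with her existing cutoff, and would need to check density again only if she wanted to dilute further.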